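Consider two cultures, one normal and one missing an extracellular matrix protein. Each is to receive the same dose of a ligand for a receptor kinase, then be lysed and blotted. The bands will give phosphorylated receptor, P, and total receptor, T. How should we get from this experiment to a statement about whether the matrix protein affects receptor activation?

Lysis mixes surface receptor, S, with internal receptor, but ligand reaches only S. Phosphorylation per accessible receptor is therefore indexed by P/S = (P/T) × (T/S). With everything relative to control and total unchanged, T = 1, leaving (P/T)/S.

Thus P/T can stay level while P/S rises. This happens in cultured ColQ-deficient myotubes, whose total MuSK is normal but whose surface MuSK is roughly 40% lower.

Obtain S from parallel unstimulated cultures by membrane-impermeable biotinylation, streptavidin capture and blotting, normalized to transferrin receptor. Confirm T in the input, then present P/T, S and the index together.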